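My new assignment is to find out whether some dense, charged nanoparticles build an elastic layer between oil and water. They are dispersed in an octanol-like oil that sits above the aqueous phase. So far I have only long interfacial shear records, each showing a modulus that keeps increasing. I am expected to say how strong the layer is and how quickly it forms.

I must first separate attachment from accumulation. Even particles repelled by the interface can land on it if water absorbed by the oil makes them aggregate, and the thickening sediment keeps raising the modulus. Calculating how slowly one particle sinks ignores aggregation. Saturating the oil beforehand might simply start the trouble earlier.

My priority is to watch dispersions in dry, partly wet and saturated oil, plus dry oil over the aqueous phase, with the cell's material, depth and run duration. I will log haze and supernatant loss. Multiplying the lost mass concentration by oil depth, then dividing by 0.6 times particle density times diameter, estimates the deposited monolayers. Should water encourage settling, I will use dried oil and trust only the period before appreciable buildup.

Adsorption needs its own evidence, so I will measure pendant drop tension at several pH values against a blank, ideally also with oppositely charged particles. Unchanged tension, haze and no plateau together indicate probable sedimentation, though sparse adsorption remains possible. This reasoning comes indirectly from silica in octanol, so I must find my own time limits.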